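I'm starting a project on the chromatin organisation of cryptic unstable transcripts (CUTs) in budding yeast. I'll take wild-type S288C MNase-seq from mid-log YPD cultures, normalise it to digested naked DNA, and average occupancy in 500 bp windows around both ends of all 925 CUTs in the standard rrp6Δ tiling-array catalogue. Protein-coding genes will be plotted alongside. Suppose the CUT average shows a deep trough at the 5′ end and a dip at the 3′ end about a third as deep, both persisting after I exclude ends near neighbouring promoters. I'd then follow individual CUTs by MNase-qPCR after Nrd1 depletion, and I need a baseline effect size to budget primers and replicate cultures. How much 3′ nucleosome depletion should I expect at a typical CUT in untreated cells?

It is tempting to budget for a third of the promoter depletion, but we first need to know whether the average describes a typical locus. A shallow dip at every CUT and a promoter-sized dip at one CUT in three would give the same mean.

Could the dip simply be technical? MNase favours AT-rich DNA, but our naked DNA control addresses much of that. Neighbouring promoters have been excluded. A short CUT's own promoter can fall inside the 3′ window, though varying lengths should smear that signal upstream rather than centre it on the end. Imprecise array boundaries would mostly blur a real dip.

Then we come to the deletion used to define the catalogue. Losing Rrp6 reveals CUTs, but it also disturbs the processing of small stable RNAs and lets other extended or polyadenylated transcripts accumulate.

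An array call is also a measurement that can be wrong, and we are about to choose individual loci on the strength of it. Would each one rise in the mutant if we tested it again? If some would not, and those happened to have open 3′ ends, our average would promise an effect that the real CUTs lack.

The profile cannot say whether that is so, and here we have to rely on what has been found experimentally. A minority of the entries are adequately expressed yet barely stabilised without Rrp6, and the apparent 3′ depletion is concentrated among them. They may be misclassified stable transcripts, though that is unproven.

We should expect little or no well-defined 3′ depletion at a typical genuine CUT, bearing in mind that this rests on limited, averaged data. To verify it, we should score every entry in replicated, strand-specific RNA-seq of wild-type and rrp6Δ S288C in YPD, accept those elevated about twofold or more, and leave poorly covered ones undecided. We then redraw the occupancy profiles separately for accepted and failed entries. Primers should go only to accepted loci, with replicate numbers set by their scatter between cultures and the smallest Nrd1 effect we care about, since the one-third figure gives us no usable effect size.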